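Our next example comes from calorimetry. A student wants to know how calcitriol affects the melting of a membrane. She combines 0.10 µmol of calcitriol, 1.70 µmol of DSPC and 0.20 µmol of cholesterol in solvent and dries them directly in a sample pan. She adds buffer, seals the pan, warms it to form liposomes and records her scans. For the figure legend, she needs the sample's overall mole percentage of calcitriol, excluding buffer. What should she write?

She should write 5%, which is 100 × 0.10 / 2.00.

When would the recipe mislead her? If she extruded and dialyzed these DSPC and cholesterol liposomes, she should expect only about 2% of the drug to remain. Unsaturated DOPC would hold about 60%, and neither size nor zeta potential would reveal the difference.

But notice that she made her sample in the pan and sealed it. Nothing was removed, so all the calcitriol is still there, whether or not it sits in the bilayer. For overall composition, the amounts she pipetted are the right ones.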